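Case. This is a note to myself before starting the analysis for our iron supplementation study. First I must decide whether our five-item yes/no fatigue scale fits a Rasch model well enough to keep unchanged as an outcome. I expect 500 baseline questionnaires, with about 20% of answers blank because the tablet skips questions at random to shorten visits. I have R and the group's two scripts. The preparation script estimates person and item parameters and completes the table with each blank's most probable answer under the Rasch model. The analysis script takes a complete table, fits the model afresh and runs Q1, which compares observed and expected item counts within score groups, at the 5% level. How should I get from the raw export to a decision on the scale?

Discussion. The obvious route is to run the two scripts in order. The skipping itself is harmless, since random blanks are unrelated to fatigue. But Q1's reference distribution assumes answers that scatter around their model probabilities, whereas a fifth of this table would contain no such scatter. A 60% chance of yes becomes yes every time.

At first that seems merely to flatter the model, which would make a rejection trustworthy. Yet the Rasch model specifies how much randomness there is, and overly orderly answers can violate it. Refitting could absorb a uniform sharpening by spreading the item difficulties, so the issue is whether the sharpening is uniform.

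Consider people with one blank and items of moderately similar difficulty. Those with one yes in four will usually receive a no, and those with three will usually receive a yes, whichever item is missing. Those with two receive yes for an easy item and no for a hard one. Item differences are thus exaggerated at totals of two and three, much more than at one and four. Such variation between score groups is exactly what Q1 detects. There is a serious risk of rejecting a sound scale, although its size depends on the item spacing.

Using only complete questionnaires avoids this, but retains about 164 of 500, since 0.8 to the fifth power is roughly a third. That wastes considerable power. Rasch estimation does not itself require filled blanks.

The plan is therefore to bypass the preparation script and fit the raw answers by conditional maximum likelihood, which the R package eRm supports with missing values. Compute the Q1-style discrepancy from answered items only, with expectations conditional on each person's item set and total. Because these groups will be sparse, obtain the 5% cutoff from about 2,000 Rasch simulations preserving those sets and totals, refitting each time. Keep the scale unchanged if the observed discrepancy falls below that cutoff, and reconsider it only if it exceeds it.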